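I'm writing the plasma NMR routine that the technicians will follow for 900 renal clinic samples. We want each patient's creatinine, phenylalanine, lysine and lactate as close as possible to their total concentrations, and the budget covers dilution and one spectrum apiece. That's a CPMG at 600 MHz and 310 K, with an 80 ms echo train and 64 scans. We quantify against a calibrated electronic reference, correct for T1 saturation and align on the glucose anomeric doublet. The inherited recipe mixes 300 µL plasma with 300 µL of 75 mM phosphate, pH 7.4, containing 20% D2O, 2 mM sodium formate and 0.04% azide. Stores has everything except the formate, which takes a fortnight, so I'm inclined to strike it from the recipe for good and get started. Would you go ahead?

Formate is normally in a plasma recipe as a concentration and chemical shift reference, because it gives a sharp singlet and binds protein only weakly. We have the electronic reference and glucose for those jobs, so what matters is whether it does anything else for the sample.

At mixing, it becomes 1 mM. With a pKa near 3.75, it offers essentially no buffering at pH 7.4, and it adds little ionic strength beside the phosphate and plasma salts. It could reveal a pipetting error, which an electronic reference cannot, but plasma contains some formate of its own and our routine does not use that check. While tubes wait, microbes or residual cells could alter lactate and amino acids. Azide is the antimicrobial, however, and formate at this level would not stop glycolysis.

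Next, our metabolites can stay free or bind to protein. Bound molecules relax quickly and lose signal during the 80 ms echo train, and neither the electronic reference nor the T1 correction restores it. With one spectrum per patient, does anything in that spectrum record the loss? If molecules exchange rapidly between the two states, faster relaxation also broadens the surviving peak. Poor shimming broadens it too, so we need a sharp line unaffected by protein to separate the causes. Formate gives us that in every tube.

This suggests a correction, but does not establish its size or that one rule fits different compounds. Those are purely experimental findings. At 600 MHz with this echo train, the total is roughly the visible concentration multiplied by (1 + 0.57 × excess width in Hz). We obtain the excess by subtracting the metabolite's width in a matched protein-free standard, then subtracting however much formate has broadened relative to that standard.

The coefficient has a narrow basis, so we should check it on reference plasma with known totals, and flag any peak too overlapped for a reliable width.

We should keep the 2 mM formate in the buffer and wait the fortnight. It lets us estimate each patient's totals without an extraction or a second spectrum.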